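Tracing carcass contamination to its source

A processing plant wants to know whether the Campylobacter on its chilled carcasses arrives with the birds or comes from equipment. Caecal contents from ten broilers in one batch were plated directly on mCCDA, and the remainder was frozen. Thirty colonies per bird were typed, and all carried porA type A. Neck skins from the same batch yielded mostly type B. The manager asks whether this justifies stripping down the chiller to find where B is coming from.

The case against the equipment depends on B being absent from the birds, which the picks cannot show. Colony picks often miss an abundant type growing on the same plate, and they can all belong to a type making up only a fifth of direct sequence reads. The usual 95% limit, 1 − 0.05^(1/n), covers only pickable colonies. More picking does not remove this bias, so first establish what the caeca contained.

1. Retrieve the frozen contents and harvest all growth from the original plates, including confluent areas. For new samples, mix, freeze one portion and plate another, taking any isolates before sweeping.
2. Extract DNA from the sweeps and, with bead beating, from the contents. Dilute it, initially tenfold, to relieve PCR inhibition.
3. Amplify the porA short variable region in triplicate with a high-fidelity polymerase and sequence deeply. Include blanks and, ideally, a known mixture.
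4. Infer exact variants, allowing length differences. Discard chimeras, sequences with stop codons and variants with ten or fewer reads overall. Remaining rare variants may still be errors or barcode cross-talk.
5. Confirm that rarefaction curves plateau, then subsample to equal depth.
6. Compare direct and sweep proportions by Bray–Curtis dissimilarity, 1 − Σ min(pᵢ, qᵢ). Take abundance from the direct reads and culturability from the sweep.
7. For each unpicked type of frequency p, calculate (1 − p)^n. A tiny value indicates systematic disagreement.

If B is abundant in the caeca, the birds are a plausible source. If it is undetected in both contents and sweeps, investigating the plant becomes more reasonable, although unsampled birds could carry it. A match does not prove the route, because one porA type can include several strains. Read proportions may also carry PCR bias. Evidence for the picking bias comes from few flocks and one medium, so step 7 is a useful local check.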